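Dynasore, a drug used to block uptake into cells, can still glow on a slide after fixation and rinsing. Its short-lived emission mixes with that of green fluorescent protein, producing the quicker decay normally taken to mean protein binding. The general hazard is a treatment that feeds light directly into the measurement of its own effect.

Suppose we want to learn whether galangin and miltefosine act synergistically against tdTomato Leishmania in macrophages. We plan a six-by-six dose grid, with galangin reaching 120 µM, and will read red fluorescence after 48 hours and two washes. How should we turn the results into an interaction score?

A score inherits any bias in its IC50s, so first match the measurements.

| Part | Lifetime imaging | Dose grid |
|---|---|---|
| Intended source | Green protein | tdTomato |
| Additional source | Retained dynasore | Probably cell-associated galangin |
| Mistaken for | Protein binding | Surviving parasites |

Galangin's mainly green emission would not lead you to expect it, but red background grows from about 30 µM. Inhibition is understated in those rows, which could suggest antagonism or leave galangin with no IC50. Dynasore can be replaced, whereas galangin is the subject of the experiment.

Background from flavonol aglycones may withstand washing and blank subtraction, so build the score on stained amastigote counts. Treat chamber slides with each drug and the combinations, and score 200–500 macrophages per culture. Fit IC50s from the infection index (percentage infected × mean amastigotes per infected cell). Then divide each drug's IC50 in combination by its IC50 alone, and add the two fractions. Admit fluorescence data only for dose pairs that add no background to washed, uninfected macrophages.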